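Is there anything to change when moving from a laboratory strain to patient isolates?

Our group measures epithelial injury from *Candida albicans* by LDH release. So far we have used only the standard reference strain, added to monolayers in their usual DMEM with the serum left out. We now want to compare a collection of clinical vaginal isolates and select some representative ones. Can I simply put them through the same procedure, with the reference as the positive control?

Switch to serum-free, phenol red-free RPMI-1640 for the infection. Epithelial injury comes from hyphae and their candidalysin, and most vaginal isolates filament much better in RPMI than in serum-free DMEM. Your reference manages in either, so it could pass while the collection falsely reads as inactive. Supplementing with serum raises the LDH background and causes clumping, and nobody has established that a larger inoculum rescues DMEM.

Keep confluent cells in serum-free RPMI overnight. Give each well of a 96-well plate 100 µL of fresh infection medium, followed by another 100 µL containing one yeast for every 100 epithelial cells. Allow 24 hours at 37°C with 5% CO₂, centrifuge lightly, and measure supernatant LDH. Subtract the plate's uninfected value from both isolate and reference readings, divide the first by the second, and multiply by 100.

Start with several isolates, looking for hyphae, intact uninfected monolayers and repeatable release above background. Select representatives from independent experiments. This advice rests on vaginal isolates and A431 cells, so compare media yourself if you use another epithelium.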